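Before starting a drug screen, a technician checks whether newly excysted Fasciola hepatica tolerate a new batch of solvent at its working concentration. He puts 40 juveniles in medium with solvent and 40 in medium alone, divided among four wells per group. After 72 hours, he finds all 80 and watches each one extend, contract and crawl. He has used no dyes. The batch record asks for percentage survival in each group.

**1. Which observation settles the matter?**

Every juvenile was seen actively crawling at the final reading. A parasitologist would notice at once that there are no motionless animals to classify, and that none has gone missing.

**2. When would movement be an inadequate guide to survival?**

It becomes inadequate when intact flukes stop moving. Paralysed juveniles can remain alive for days, so scoring them as dead exaggerates killing, and a separate test such as live/dead staining is then required. Here nobody is inferring death from stillness. Active crawling is direct evidence of life, so the technician can rely on his observations without adding a stain.

**3. What belongs in the batch record?**

He calculates 100 × living juveniles / juveniles examined in the usual way. Each group gives 100 × 40 / 40, or 100% survival at 72 hours. He enters that figure with the counts per well and the solvent concentration, notes that all animals were moving, and proceeds with the screen, including solvent controls as normal.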